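Microbiologists naturally assume that more ultraviolet light will reveal more mutation. Some environmental pseudomonads, however, respond strongly to a small dose and hardly at all to a large one, probably because potential mutants die. Repeating the large dose only repeats the bias.

DNA repair researchers can be caught too. In frog egg extract, aiming a strand-cutting enzyme at several adjacent sites increases breakage but can suppress completed repair, probably because lingering enzyme obstructs it. Either way, a forceful treatment hides a real capacity.

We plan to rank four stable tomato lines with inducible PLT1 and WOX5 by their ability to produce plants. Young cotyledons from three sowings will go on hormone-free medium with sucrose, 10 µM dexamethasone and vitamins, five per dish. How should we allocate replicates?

Every replicate shares one intense treatment. If that lies beyond the productive range, replication measures failure more precisely.

- Light dose and cutting sites match inducer exposure.
- Surviving mutants and repaired DNA match rooted plants.
- False negatives match capable lines ranked as useless.

On this medium, tomato explants form many globular structures that arrest, for reasons still unproven. Counting those would reward a treatment that fails. Local induction yields fewer embryos, which can go on to form plants, whereas simply diluting the medium's inducer is untested.

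Assign most replicates to inducer-free plates, with an alginate bead loaded at 10 µM on each cotyledon's upper surface. Include every line and solvent-only beads in each sowing. Use the first sowing to estimate scatter, and rank by rooted plants per explant.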